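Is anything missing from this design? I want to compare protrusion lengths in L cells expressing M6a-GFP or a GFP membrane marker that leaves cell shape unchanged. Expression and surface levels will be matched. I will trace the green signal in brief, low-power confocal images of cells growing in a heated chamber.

A protrusion can be measured in full only if it is intact and labelled to its end. That becomes a concern when M6a tubules are traced with DiI, which covers them partly, or after fixation, which can shorten or remove protrusions.

Your cells are alive and you are following the protein's own tag, so there is no staining or fixation step to validate. Your control is appropriate too. Expose for the thin structures, trace with the group names hidden, and run the comparison as designed.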